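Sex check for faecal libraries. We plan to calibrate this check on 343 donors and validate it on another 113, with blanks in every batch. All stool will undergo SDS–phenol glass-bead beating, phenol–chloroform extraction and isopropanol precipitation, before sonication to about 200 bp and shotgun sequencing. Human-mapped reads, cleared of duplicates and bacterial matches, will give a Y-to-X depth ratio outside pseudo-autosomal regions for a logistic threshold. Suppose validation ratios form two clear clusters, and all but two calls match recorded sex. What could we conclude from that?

I first want to know whether anything besides donor sex could produce this pattern. A male sample should have similar X and Y depth outside the pseudo-autosomal regions, subject to mappability, while a female sample should have almost no Y. That is a large contrast, and the threshold is being tested on donors who played no part in setting it.

Could the extraction distort it? Bead beating and phenol–chloroform can change how much human DNA is recovered and how fragmented it is, but X and Y come from the same cells and have broadly similar base composition. I can imagine modest regional biases shifting the male ratio. To erase the separation, though, the method would have to lose Y sequence almost entirely while keeping X, and I see no mechanism for that. Nor could uneven recovery create Y sequence in females. Both sets share one protocol, so calibration absorbs any modest shift.

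My other concern is that human DNA is often a tiny fraction of stool DNA, so a few mismapped or contaminating reads could sway a sparse library. Removing duplicates and bacterial matches limits that, and the blanks monitor contamination. If such noise were dominant, I would expect smeared ratios and many wrong calls. Two clear clusters matching the records show that it is at most an occasional problem.

I would conclude that the check works for libraries prepared this way, with agreement of 111 in 113, or about 98% (a 95% interval of roughly 94% to nearly 100%). I would inspect the two exceptions individually. A well-covered sample sitting firmly in the opposite cluster suggests a swap or record error, or less often a real difference between chromosomal and recorded sex, whereas few human reads or an intermediate ratio suggests an unreliable call or a mixture. The check is fit for flagging mix-ups, although it cannot detect swaps between donors of the same sex.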